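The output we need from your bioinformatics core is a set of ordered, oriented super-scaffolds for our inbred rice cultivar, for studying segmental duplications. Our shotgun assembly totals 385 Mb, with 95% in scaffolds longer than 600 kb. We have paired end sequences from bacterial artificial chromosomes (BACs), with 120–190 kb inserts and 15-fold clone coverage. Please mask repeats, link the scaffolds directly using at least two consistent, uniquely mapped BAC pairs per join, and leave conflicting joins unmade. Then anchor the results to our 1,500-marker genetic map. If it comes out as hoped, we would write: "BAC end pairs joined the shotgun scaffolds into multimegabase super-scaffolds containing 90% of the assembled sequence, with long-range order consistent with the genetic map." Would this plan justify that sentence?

Correct joins would produce long super-scaffolds along which genetic markers run in order. The test is whether the data can supply those joins, and whether incorrect ones could give the same appearance.

Scaffolds longer than 600 kb hold about 366 Mb, so there are at most about 610 of them, and the 90% target is reachable without the small fragments. Each is much longer than a 120–190 kb insert, so a BAC cannot jump over one and confuse their adjacency. Small scaffolds may be skipped, but that leaves gaps without disturbing long-range order.

At a mean insert size near 155 kb, 15-fold coverage represents about 37,000 clones. Even if only a third of pairs map uniquely at both ends after masking, a short gap would retain about five links, against the two required. Long or repeat-rich gaps may stay open, but that would visibly reduce contiguity and could not imitate success.

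The likeliest source of false joins is duplicated sequence, especially a collapsed duplication that appears unique. Such a region would tend to link to competing neighbors, and those joins are left unmade. Inbreeding largely removes alternative haplotypes as another source. Surviving errors then face a map averaging one marker per 260 kb, or about twelve across 3 Mb, which should expose joins between chromosomes or distant regions. Because the joins are made before anchoring, marker agreement within super-scaffolds is an independent check.

Local errors could still escape where recombination is low, and duplications collapsed within the original scaffolds would remain collapsed. However, the sentence claims only contiguity and long-range consistency with the map, neither of which requires every duplication to be resolved.

The plan should go ahead as specified, and the hoped-for result would justify the sentence.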